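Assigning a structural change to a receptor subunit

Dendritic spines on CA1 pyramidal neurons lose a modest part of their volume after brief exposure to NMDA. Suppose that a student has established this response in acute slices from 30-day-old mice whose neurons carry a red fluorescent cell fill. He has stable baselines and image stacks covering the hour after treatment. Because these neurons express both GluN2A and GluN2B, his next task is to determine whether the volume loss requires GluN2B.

The antagonist must prevent agonist binding, because GluN2B signals shrinkage without ion flow. The customary inhibitor, Ro 25-6981, acts at the amino-terminal domain and leaves shrinkage intact even when current falls by half, making GluN2B appear dispensable.

Use the competitive glutamate-site antagonist conantokin-G instead. Bathe slices in 2 µM peptide for 40 minutes before the baseline and throughout imaging, with vehicle slices in parallel. Divide each spine's background-subtracted fluorescence at 50–60 minutes by its baseline mean. Expect roughly three-quarters less shrinkage. Such protection implicates GluN2B-containing receptors, which may also contain GluN2A.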